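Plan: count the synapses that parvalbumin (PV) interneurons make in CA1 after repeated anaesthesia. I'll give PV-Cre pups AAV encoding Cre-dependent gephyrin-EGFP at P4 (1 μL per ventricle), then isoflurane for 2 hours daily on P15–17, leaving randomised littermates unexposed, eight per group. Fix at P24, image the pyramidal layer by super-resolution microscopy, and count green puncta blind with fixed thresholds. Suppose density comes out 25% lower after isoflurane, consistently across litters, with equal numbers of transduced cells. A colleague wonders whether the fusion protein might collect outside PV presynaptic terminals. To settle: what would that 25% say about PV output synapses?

Your colleague's concern turns on where gephyrin goes. It is a postsynaptic scaffold that anchors GABA-A and glycine receptors. Cre restricts the fusion to PV cells, so it will cluster on their somata and dendrites, at the inhibitory synapses they receive. The gephyrin opposite their output terminals mostly belongs to pyramidal cells, which lack Cre and will be unlabelled. Essentially the whole signal therefore lies outside the terminals you want to count.

The images could still look convincing, because PV somata and dendrites lie in and cross the pyramidal layer. Some puncta will be PV-to-PV contacts, but these are a small share of PV output, and you couldn't distinguish them from other inhibitory inputs. Equal numbers of transduced cells don't resolve this.

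The 25% would therefore not tell you whether PV output synapses changed. It would suggest fewer inhibitory postsynaptic sites on PV cells, or less reporter per cell, leaving more clusters below threshold. To count outputs, use Cre-dependent synaptophysin-EGFP and score boutons apposed to endogenous gephyrin on pyramidal somata. In tissue you have already fixed, you could stain for synaptotagmin-2, which marks PV basket terminals, together with gephyrin.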